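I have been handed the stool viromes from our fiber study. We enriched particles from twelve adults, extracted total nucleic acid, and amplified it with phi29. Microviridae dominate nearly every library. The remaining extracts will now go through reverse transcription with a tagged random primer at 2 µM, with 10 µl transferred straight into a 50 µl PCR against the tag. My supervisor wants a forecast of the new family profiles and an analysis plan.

My first thought is that Microviridae should collapse, since phi29 favors small single-stranded circles and the new protocol has no second-strand step. But I should follow the reagents before deciding that a template cannot amplify.

Reverse transcriptase copies DNA too, so a single-stranded genome can receive the first tag. Nothing removes the leftover primer. Its PCR concentration is at most the starting concentration times the transferred volume divided by the PCR volume, or 2 × 10 / 50 = 0.4 µM. That is plenty to supply the second tag. Double-stranded genomes, meanwhile, stay mostly closed during reverse transcription. This mechanism is untested, but it means I cannot treat an added cleanup as a harmless change.

My forecast is therefore a similar or somewhat higher Microviridae share. Predicting a collapse could leave me wrong by tenfold or more.

I will compare each donor with themselves, since people generally differ more than enriched workflows do. I will map reads to our assemblies plus a gut virus catalog, including RNA virus references before I interpret a low RNA share. Then I will summarize by family and genome type, and repeat without Microviridae and Caudoviricetes to see what they mask.

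I should also ask what we want from the switch. It may give more viral reads, whereas phi29 may give longer contigs, more complete genomes, and less ribosomal contamination.

If we want true abundance, agreement will settle nothing, because both workflows may favor single-stranded DNA. I will reserve unamplified extract for quantitative PCR of our leading Microviridae and tailed phages. A standard unamplified library would not serve, as it underrepresents single strands.

The evidence is thin and labs report mixed results, so I will check my forecast on a few extracts first. If we add heat denaturation and tagged Klenow extension, I will need to reconsider it.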